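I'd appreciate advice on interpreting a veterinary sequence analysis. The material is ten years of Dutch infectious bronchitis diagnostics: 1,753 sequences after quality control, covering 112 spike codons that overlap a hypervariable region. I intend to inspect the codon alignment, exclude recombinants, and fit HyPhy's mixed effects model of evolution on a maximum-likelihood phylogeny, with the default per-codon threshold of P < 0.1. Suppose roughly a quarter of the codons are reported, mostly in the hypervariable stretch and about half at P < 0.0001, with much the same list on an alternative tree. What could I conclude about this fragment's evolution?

The permissive threshold deserves a quick calculation. Testing 112 codons at P < 0.1 could give up to roughly 11 chance hits, against your 28 or so. However, about 14 fall below 0.0001, comfortably passing even a Bonferroni cutoff of 0.00045. Alignment inspection, recombinant removal and agreement between trees address the main ways such strong signals arise falsely. The weaker hits remain candidates, and the test does not identify the selective pressure. You could conclude that this fragment has undergone episodic diversifying selection, concentrated in the hypervariable region, with amino acid changes favoured at multiple codons on at least some branches.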